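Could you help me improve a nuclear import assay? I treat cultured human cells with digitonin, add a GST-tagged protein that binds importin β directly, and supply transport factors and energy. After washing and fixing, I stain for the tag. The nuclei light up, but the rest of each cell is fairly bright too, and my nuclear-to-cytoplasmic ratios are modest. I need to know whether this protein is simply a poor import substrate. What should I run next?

Repeat the assay with 0.01% Triton X-100 in the transport mix. GST fusions can cling to cytoplasmic remnants through ordinary washes, and background that doubles the cytoplasmic signal halves your ratio. This trace of detergent can suppress sticking while nuclei still accumulate cargo. Dilute it accurately from an intermediate stock, because 0.25% opens nuclei.

Use 1 µM each of cargo, importin β1 and NTF2, with 2 µM Ran and an energy-regenerating system. Incubate for 60 minutes at room temperature, wash, fix and measure at least 30 cells per condition.

The supporting evidence is only qualitative, so compare Triton, 1% BSA and no blocker at identical imaging settings. After the full incubation, stain for intranuclear PARP without further permeabilization. Nuclei should stay dark, while a 0.25% Triton control should stain. Also check exclusion of a cargo-sized dextran, and confirm that import needs receptor and energy.

Keep the cleanest condition that passes. If nuclei leak, lower the Triton or use the full 1% BSA, which may leave slightly more background.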